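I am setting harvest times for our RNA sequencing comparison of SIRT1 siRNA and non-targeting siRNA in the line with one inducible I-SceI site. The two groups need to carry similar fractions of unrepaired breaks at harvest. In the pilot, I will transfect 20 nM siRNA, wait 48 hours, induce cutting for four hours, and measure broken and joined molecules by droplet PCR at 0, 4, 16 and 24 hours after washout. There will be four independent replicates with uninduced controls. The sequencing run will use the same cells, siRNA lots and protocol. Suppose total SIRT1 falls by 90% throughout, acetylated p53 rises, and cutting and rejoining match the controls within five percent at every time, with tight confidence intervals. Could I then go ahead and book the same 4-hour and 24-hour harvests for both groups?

Your harvest times depend on whether knockdown changes how many breaks are made or how quickly they close. SIRT1 could plausibly affect either, through chromatin accessibility or repair proteins, and your pilot measures both. The sample at washout compares the starting damage, while the 4-hour and 24-hour samples fall exactly where you intend to harvest.

A failed or fading knockdown could make the groups match trivially, but a sustained 90% loss with increased p53 acetylation argues strongly against that. The remaining tenth might still gather at the break and support repair. That would matter if you were claiming that SIRT1 is dispensable for rejoining. For scheduling it makes no difference, because the same cells, lots and protocol should leave the same residue in the sequencing run.

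Could unrepaired molecules be escaping the count? Resected ends can lose a primer site, and damaged cells can detach before collection. However, if either happened much more often after knockdown, you would expect a shortfall in broken or joined molecules as time passed. Both agree at all four times, with tight intervals across four replicates, so a large hidden difference would need an unlikely cancellation. Detached cells would also be missing from your RNA harvest, so the pilot describes the population you will sequence. Likewise, lingering I-SceI may recut accurately repaired sites after washout, but those breaks are already included in the broken fraction you measure.

Higher p53 acetylation may well change transcription or cell cycle distribution. That is part of the response to losing SIRT1, and whatever effect it has on break burden was present during the pilot. None of this gives you a reason to stagger the harvests, which would introduce differences in time since transfection and induction between groups that already match.

So yes, on those results, book the same 4-hour and 24-hour harvests for both groups. I would be confident that they will carry similar fractions of unrepaired breaks, to about the precision of your pilot, and I would add nothing to the protocol.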